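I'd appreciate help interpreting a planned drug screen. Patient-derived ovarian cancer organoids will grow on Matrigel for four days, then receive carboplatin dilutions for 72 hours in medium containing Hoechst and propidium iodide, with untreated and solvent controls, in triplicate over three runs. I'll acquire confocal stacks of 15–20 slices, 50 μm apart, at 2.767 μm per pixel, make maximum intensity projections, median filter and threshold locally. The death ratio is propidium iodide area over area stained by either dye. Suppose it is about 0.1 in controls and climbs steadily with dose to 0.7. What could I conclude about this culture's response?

The ratio is measured on a flattened image, so the first question is whether projection could create the trend. A dead nucleus above or below living ones makes that pixel positive for propidium iodide, which can overstate death in thick organoids. Sampling every 50 μm also misses some nuclei, though it limits superposition, since an organoid 100–200 μm across contributes only a few slices. These effects could shift the values appreciably, but they operate in controls too. To produce a steady rise from 0.1 to 0.7 without extra death, overlap would have to increase severalfold with dose. Carboplatin should, if anything, leave organoids smaller, with less depth to overlap. Projection therefore affects calibration but is an implausible source of the response.

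The second question is whether growth arrest could raise the ratio by limiting its denominator. With an unchanged amount of dead material, controls would need about seven times the stained area of treated wells. Roughly two- to threefold growth is more plausible over 72 hours, so arrest alone might bring the ratio to 0.2–0.3. It could contribute at low doses, but is very unlikely to explain 0.7.

Prolonged Hoechst exposure could also stress the cells. However, controls receive the same dyes and remain at 0.1, so the stains are not causing extensive death by themselves.

The supported conclusion is that carboplatin kills cells in this culture in a dose-dependent manner, with substantial death at the highest doses by 72 hours. The curve can be used to estimate a half-maximal concentration, provided the upper plateau is reasonably defined, and to compare cultures measured the same way. The value 0.7 should be reported as an area-based death ratio rather than exactly 70% of cells. Calling the culture clinically platinum-sensitive would additionally depend on the concentrations required and on comparison with reference cultures.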